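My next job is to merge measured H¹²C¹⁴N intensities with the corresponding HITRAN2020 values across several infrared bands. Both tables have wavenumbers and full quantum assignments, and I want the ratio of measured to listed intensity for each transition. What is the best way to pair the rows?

Most people would join on quantum numbers straight away. That pairs different transitions here, because HITRAN2020 misstates the branch, and so upper J, on roughly two fifths of fully assigned H¹²C¹⁴N lines.

First find each database line in its source, nearly always ExoMol 2014, using only what is intact: lower-state assignment, wavenumber (within 0.005 cm⁻¹) and intensity (within twofold, with matching temperature and abundance conventions). Take the source's branch where upper J differs, and flag anything unmatched. Then merge your measurements on the repaired labels, with no limit on wavenumber difference.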